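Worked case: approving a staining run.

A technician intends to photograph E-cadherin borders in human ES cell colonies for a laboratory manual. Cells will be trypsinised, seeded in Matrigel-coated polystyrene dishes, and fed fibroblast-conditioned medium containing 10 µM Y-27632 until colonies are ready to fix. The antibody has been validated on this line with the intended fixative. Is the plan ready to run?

Fixation can mask an epitope, but the validation covers that. More relevant is the continued presence of a survival drug whose target also maintains the structure being photographed. Such a drug can dismantle that structure when the surroundings allow. On untreated polystyrene, this medium and dose leave sparse cells attached but mostly separate, their myosin II-dependent junctions weakened.

That outcome depends on the surface, and these dishes are coated with Matrigel. On Matrigel in conditioned medium, colonies persist at 10 µM, and it takes a higher dose, 20 µM, to loosen the junctions. The plan is ready. Feed at 10 µM, then fix, stain and photograph the colonies as usual.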